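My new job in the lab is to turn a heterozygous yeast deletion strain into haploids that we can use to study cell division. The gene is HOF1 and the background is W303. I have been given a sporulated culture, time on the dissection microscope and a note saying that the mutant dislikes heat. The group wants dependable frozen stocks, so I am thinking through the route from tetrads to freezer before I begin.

Most people would reach for YPD and turn the incubator down to 25°C, assuming that rich food is kindest to a weak strain. That could cost me every mutant. W303 hof1Δ spores die on YPD at that temperature, yet most grow on synthetic glucose medium.

So the plates come first. Per litre, I need 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements, including adenine, histidine, leucine, tryptophan and uracil. I will dissect straight onto these without selection and allow about four to seven days at 25°C. Even these plates will not rescue the spores at 30°C.

Dividing mutant colonies by wild-type colonies should give about one. I will freeze several small mutants promptly, because unusually vigorous ones may carry suppressors. Patching, scoring and growing stocks all stay on synthetic medium at 25°C, since YPD also damages established cells.

The mechanism is unknown, and the evidence covers only this gene and background. With another sick mutant, I would compare both media first.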